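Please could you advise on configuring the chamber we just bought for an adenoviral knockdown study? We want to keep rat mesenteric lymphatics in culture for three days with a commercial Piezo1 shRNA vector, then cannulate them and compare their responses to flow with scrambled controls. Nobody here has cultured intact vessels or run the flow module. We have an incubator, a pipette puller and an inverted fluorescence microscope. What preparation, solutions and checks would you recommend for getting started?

I'd culture vessels in dishes and reserve the chamber for testing. First, get fresh vessels responding reproducibly, then untransduced three-day cultures, since culture itself can weaken pumping. Use two-valve segments, as longer ones often barely respond to flow, probably from low shear. If you need longer ones, try 1 mM luminal L-arginine in both groups to enhance nitric oxide release.

Use sterile DMEM/F12 with antibiotics and 0.5% albumin at 37°C in 5% CO₂, changed daily. Pilot overnight virus at 10⁷ to 10⁸ PFU/mL under your biosafety approval, matching scrambled doses. Fill the lumen to reach the endothelium. Check any fluorescent reporter, Piezo1 mRNA and loss of the Yoda1 response, since protein may outlast three days.

Pull resistance-matched pipettes of about 100 µm outer diameter, connect independent reservoirs, clear bubbles and calibrate flow by weighing effluent. Equilibrate in albumin-supplemented physiological saline at 37°C, then run inlet/outlet pressures of 3/3, 4/2, 5/1 and 3/3 cmH₂O for five minutes each. Finish calcium-free for passive diameter.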